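The wheat line 1AL6 has a visibly shortened chromosome, yet some DNA markers from the missing piece still amplify, possibly because that material survives elsewhere in the genome. Mappers who trust the line misplace those markers, however often they repeat the test. A stock accepted as lacking something can give a true signal for it.

**Worked case**

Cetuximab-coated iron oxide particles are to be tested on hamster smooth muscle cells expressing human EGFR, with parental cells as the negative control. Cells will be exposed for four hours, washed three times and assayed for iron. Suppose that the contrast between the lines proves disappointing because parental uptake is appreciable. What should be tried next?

This control, like the wheat, is negative only by reputation, and whatever it retains will be scored as error. Here the retained item could be hamster EGFR. If it binds the particles, harsher washes or a new coating would be aimed at stickiness that has been overestimated.

Cetuximab doesn't recognise mouse EGFR, but one hamster kidney line stains with anti-human EGFR antibody and shows slight, cetuximab-blockable delivery, probably through its native receptor. Muscle cells and iron oxide need their own test. Before reformulating, preincubate both lines for an hour with free cetuximab, keep it present, and titrate until inhibition levels off. A parental decrease that an isotype antibody doesn't reproduce points to the hamster receptor. Take each line's blocked uptake as its background.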